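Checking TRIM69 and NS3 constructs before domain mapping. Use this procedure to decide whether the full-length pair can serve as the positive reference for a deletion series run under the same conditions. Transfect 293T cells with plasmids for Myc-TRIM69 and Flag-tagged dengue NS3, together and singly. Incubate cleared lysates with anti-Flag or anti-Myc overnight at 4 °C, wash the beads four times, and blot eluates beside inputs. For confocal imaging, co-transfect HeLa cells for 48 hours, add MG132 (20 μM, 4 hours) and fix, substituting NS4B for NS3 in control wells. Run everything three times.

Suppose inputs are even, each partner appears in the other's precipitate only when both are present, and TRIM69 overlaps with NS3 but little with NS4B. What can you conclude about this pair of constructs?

If the deletion series eventually misled despite clean controls, the cause would have to be something those controls cannot see. Single transfections exclude antibody cross-reaction and simple bead binding, even inputs exclude unequal expression, and NS4B argues against indiscriminate overlap.

One remaining possibility is that tags or high expression create an association absent during infection. That limits physiological claims, but the deletions will use the same tags and expression system, so it does not undermine the reference. Another is that a cellular partner bridges the proteins, so the mapped region need not contact NS3 directly. This is plausible, but the series would still identify regions required for association. Finally, MG132 could gather both proteins into aggregates and exaggerate their overlap. It cannot explain the reciprocal precipitation, which was obtained without the drug in a different cell line.

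Full-length Myc-TRIM69 and Flag-NS3 therefore associate specifically under these assay conditions, with supporting colocalisation, and the pair is a suitable positive reference for the deletion series. Direct binding and association during infection remain unproven, but neither is needed to proceed.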